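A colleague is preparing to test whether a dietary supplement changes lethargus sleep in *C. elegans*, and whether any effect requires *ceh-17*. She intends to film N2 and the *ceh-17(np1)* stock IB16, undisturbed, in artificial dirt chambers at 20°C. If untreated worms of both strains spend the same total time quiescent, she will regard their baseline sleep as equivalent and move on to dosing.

Matching totals would not establish an equivalent baseline. The mutation reduces lethargus quiescence, but the background of IB16 covers this up. A different response to the supplement could also reflect that background.

Her untreated recordings can provide a better check. She should first type both strains by allele-specific PCR for *fln-2(ot611)*, a nonsense allele present in IB16. Its part in the masking is unresolved, so the PCR alone cannot approve a strain. With frames 2 seconds apart, she should score movement under 1% of body size as quiescence, quiescent runs exceeding 6 seconds as sleep, and the remainder as motion. She can then compare how sleep bout length depends on the preceding motion bout in each strain. Wild type compensates for longer activity with longer sleep, while neither stock nor outcrossed mutants detectably do.

Dosing should wait. She should backcross to a wild type without *ot611*, recover *np1* homozygotes free of that allele, measure their baseline beside both parents, and use the outcrossed line for the supplement experiment.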